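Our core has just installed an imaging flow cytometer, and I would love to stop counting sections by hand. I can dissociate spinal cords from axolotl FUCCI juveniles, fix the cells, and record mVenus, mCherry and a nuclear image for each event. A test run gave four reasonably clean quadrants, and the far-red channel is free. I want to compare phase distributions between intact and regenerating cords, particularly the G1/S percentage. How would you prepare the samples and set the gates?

Use that free channel for EdU, because your double-positive quadrant can hold two populations. With this reporter, cells pass through it at G1/S, then reenter when Cdt1-mVenus reappears at G2/M. Naming the whole quadrant G1/S overcounts by every cell on its second visit.

1. **Label the animals until harvest, then dissociate and fix promptly.** Duration matters most. It must cover G2 plus M, about nine hours in this tissue, but leave labeled daughters too little time to reach G1/S. Around 12 hours is a reasonable first attempt. An hour would leave both populations mostly negative, since neither was appreciably replicating then.
2. **Set thresholds on single cells.** Include nontransgenic and no-EdU controls, and confirm that the detection reaction preserves your reporter signals.
3. **Gate mitoses first.** Use the nuclear images to find condensed chromatin.
4. **Assign the remaining events by color.** Call mVenus-only cells G0/G1 and mCherry-only cells S/G2. Leave double negatives unassigned. They should be rare among ependymal cells, so investigate silencing or lost fluorescence if they are plentiful.
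5. **Divide the double-positive gate by EdU.** Negative events are G1/S, and positive events are G2/M. Multiply the gate's fraction of all cells by its negative share to obtain the G1/S fraction. Do this separately for each condition, since a synchronized regenerating sample cannot supply the share for an intact one.
6. **Inspect the other gates.** Expect EdU in mitoses and most mCherry-only cells, and in almost no mVenus-only cells. Increase the labeling time if mitoses are negative, or reduce it if many mVenus-only cells are positive.

Experience with this approach differs among labs, so make sure step 6 works in your hands before committing the cohort. Report the quadrant from your test run as "G1/S or G2/M," and collect several days after injury if you want to argue that cells move together.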